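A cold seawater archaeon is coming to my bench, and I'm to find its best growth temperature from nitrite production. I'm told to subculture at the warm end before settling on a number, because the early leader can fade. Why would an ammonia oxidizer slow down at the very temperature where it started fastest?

The cause is unsettled. Heat injury might accumulate too gradually to show in one batch, or warm cultures might get transferred later in growth or with unevenly sampled clumps. The pattern itself is real: a pure, cold-adapted soil archaeon can start fastest at a temperature where every transfer then runs slower. For my marine organism, that makes one batch provisional. I'll passage the leader and the next warmer culture, well mixed, using 20% inocula at 600–700 μM nitrite. Starting with three passages, I'll pick the fastest temperature that keeps its pace.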